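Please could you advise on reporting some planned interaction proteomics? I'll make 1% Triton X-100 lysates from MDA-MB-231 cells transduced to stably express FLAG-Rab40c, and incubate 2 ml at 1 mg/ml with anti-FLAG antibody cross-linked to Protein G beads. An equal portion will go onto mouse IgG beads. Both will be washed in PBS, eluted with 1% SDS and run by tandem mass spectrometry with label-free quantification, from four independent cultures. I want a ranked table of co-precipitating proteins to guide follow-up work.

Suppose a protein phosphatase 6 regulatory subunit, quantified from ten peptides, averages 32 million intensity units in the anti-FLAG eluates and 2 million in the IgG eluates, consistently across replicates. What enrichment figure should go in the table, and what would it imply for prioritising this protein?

The two means give 32 million divided by 2 million, or 16. Both eluates come from 2 mg of the same lysate, and ten peptides with consistent signal in the control make this a measured ratio that does not rest on an imputed denominator.

One question is whether anything saturates. As a rough estimate, 2 mg represents ten million cells, and bait at 100,000 to a million copies per cell would total 2 to 20 pmol. A typical 5 µg of antibody offers about 70 pmol of sites before cross-linking losses. Capacity is therefore probably adequate, and exceeding it would reduce specific recovery without creating enrichment. Loss of complexes during washing would act in the same direction. Modest differences in bead quantity or sample recovery might contribute up to twofold, far short of sixteenfold.

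Another question is whether the tagged, overexpressed bait creates the association. Raising its concentration, perhaps tenfold or more, can increase occupancy of weak partners, and IgG beads do not control for this or for direct binding to the anti-FLAG antibody. However, the estimated bait concentration in the lysate is only 1 to 10 nM, and weak complexes generally dissociate within seconds, compared with minutes of washing. Nothing given suggests that the short tag recruits this subunit. These possibilities limit claims about the native interaction, but they are ordinary matters for follow-up and do not alter a ranking of co-precipitating proteins.

The table should report 16-fold enrichment over IgG, or a log2 ratio of 4, alongside the ten peptides and the variation across four cultures. The protein is a strong candidate and merits high priority, particularly if other phosphatase 6 subunits are also enriched. The figure does not measure affinity or establish direct binding, and suitable next steps are endogenous co-immunoprecipitation and an anti-FLAG pull-down from untransduced cells.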